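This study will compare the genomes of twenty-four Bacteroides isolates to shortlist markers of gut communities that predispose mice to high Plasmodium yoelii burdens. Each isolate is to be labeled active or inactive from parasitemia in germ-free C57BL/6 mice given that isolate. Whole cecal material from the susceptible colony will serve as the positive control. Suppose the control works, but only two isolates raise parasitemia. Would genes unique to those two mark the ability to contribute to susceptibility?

That result would not justify labeling the other twenty-two inactive. Germ-free mice can respond to whole cecal material yet fail to respond to a Bacteroides isolate that restores susceptibility in vancomycin-treated mice from the affected colony. A need for partner bacteria is the probable reason, with dosing, engraftment and host differences still possible. Active strains misfiled as negatives would make us reject the very genes they share with the hits. Labels will therefore be assigned as follows.

1. We will qualify the recipients. Susceptible-colony mice will receive vancomycin at 0.25 g/L in drinking water for two weeks, renewed weekly. The approach works in Charles River mice, and we will confirm that the drug abolishes susceptibility and depletes the candidates in ours. Resistance alone is insufficient, since ampicillin and gentamicin can produce it while leaving Bacteroides abundant.

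2. We will stop the drug and gavage 200 µL of a single isolate daily for eight days before challenge. Each daily preparation will be a 10 mL, 48-hour anaerobic culture resuspended in 1 mL of saline.

3. Every run will include untreated and antibiotic-only mice from that colony. A run will count only if the former are susceptible and the latter remain resistant.

4. An isolate will be labeled active if it reproducibly raises burden above the antibiotic-only level. This label will mean that it can contribute, without implying that it naturally drives the colony's trait.

5. To test whether the recipient matters, one hit or saline will be given to both recipient types on an identical schedule. Strain-specific fecal qPCR will follow several days after the final dose. Low loads confined to nonresponders will point to failed engraftment, and similar loads with different responses to community or host context.

6. Germ-free results will be reported separately as tests of acting alone. The genome comparison will use the labels from the treated colony mice.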